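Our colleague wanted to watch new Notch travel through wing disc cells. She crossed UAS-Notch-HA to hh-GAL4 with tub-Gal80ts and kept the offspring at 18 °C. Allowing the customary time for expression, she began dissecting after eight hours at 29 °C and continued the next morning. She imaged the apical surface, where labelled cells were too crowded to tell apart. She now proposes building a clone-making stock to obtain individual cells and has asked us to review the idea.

Her existing cross may already supply the individual cells, because her sampling began too late to see them. A disc warmed for only two hours need not be blank. Tagged Notch can be visible by then in lone cells dotted across the hh domain, possibly because cells escape repression at different moments, though that explanation is untested.

Her focal plane also needs to change. At this age the protein occupies ER puncta surrounding the nucleus, below the surface she photographed. She should scan the posterior with a high-power objective, section the full depth, and set background from the anterior.

We recommend two hours at 29 °C, followed by fixation either immediately or after 1, 2 or 4 hours back at 18 °C. Calnexin should mark the starting puncta, Golgin84 the next stop, and Rab5 or Rab7 the late endosomes. Surface signal, at around two hours, should cover the apical face without the familiar honeycomb. She can trim the pulse if cells merge or prolong it if none stain. New stocks can wait until she has tried this.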